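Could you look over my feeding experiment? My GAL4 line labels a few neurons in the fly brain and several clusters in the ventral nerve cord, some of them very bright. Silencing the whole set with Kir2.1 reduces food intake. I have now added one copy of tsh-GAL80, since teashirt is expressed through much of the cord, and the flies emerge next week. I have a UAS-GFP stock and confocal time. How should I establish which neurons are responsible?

The usual approach is to cross out every cell in the promoter's reported territory, but that can overstate what is removed. GAL80 works by binding GAL4, so strongly driven cells can escape. Even native protein is no guarantee. With DvPdf-GAL4, one Cry-GAL80 copy shuts off the fifth s-LNv and CRY-positive LNd clock neurons, yet spares the PDF-positive s-LNvs, which also contain CRY.

1. For each cluster, record driver strength and whether Teashirt protein is detectable.
2. Provisionally expect loss in moderately driven, Teashirt-positive cells and retention in negative ones. Flag your brightest clusters as possible escapers.
3. Image GFP in brain and cord with your exact driver and GAL80 dosage, beside siblings lacking GAL80. Use a co-stain to identify cells independently.
4. Score projections as well as cell bodies.
5. If cord cells persist, try a second GAL80 copy and image again.

Interpret feeding from the observed pattern. A defect that disappears implicates the cells that lost expression. A surviving defect could come from any remaining cell, including those in the cord.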